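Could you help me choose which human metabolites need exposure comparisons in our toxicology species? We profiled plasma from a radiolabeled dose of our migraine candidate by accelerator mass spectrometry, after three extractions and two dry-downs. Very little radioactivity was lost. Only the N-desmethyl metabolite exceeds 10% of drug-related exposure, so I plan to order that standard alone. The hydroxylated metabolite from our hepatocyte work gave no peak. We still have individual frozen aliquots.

Radioactivity recovery follows the label, whichever molecule ends up carrying it. Your hydroxylated metabolite could have decomposed to N-desmethyl during preparation, so your shortlist may omit one compound and overstate another. Support for this comes from a single drug, so check your own plasma before ordering.

First, and most important, thaw untouched aliquots across the profiled interval. Give them one cold protein precipitation, with no drying, and inject promptly on high-resolution LC-MS next to the full-workup extract. That extract alone would merely repeat any error.

Next, look for every expected metabolite, especially at +15.995 and −14.016 Da from parent, verifying retention and fragments. Compare each signal relative to parent. If the hydroxylated signal vanishes with full workup, add hepatocyte incubate to blank plasma and process it both ways to test for conversion.

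Then choose your standards. A metabolite seen only in fresh aliquots circulates at an unknown level, and the N-desmethyl percentage may include it. In that event, measure both with calibrated, stability-controlled assays before applying the 10% threshold or comparing species.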